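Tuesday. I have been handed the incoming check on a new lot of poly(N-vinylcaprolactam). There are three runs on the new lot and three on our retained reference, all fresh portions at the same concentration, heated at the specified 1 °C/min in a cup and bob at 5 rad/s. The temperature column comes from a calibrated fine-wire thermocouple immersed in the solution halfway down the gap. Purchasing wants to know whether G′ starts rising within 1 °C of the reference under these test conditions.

My first thought is whether I can trust the temperature axis. In a large fixture, a quick ramp can put a transition too low, plausibly when the sensor is buried in a bob that warms after the liquid. With that arrangement, I would run several rates and keep only the slow ones that agree. These temperatures, though, come from a fine wire in the solution itself, which follows the liquid closely. There is no slow sensor to allow for, and the question concerns one specified rate. I can analyse the six files in the ordinary way.

First, I will confirm that the strain was the same throughout and that the torque around the rise was above the instrument's lower limit. Each run used a fresh portion, so leftover associations from earlier heating are not a concern.

Second, I will plot log G′ against the thermocouple reading. For each run, I will fit one line to the baseline and another to the early rise, then take their intersection. Using the same fitting rule for both lots matters most here, because changing it could create a difference by itself.

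Third, I will average the three onsets for each lot, subtract the reference mean from the new mean, and calculate a confidence interval for the difference. If the interval lies inside ±1 °C, the lot passes. If it lies wholly outside, the lot fails. If it straddles a limit, I will ask for more replicates.

Finally, I will report the result as the G′ onset at 1 °C/min and 5 rad/s, stating where temperature was measured. I will not call it a gel point, since such a rise can come before both gelation and clouding. Findings on that vary between labs, and anyone needing a gel point should check for frequency-independent tan δ in isothermal sweeps. Purchasing can have its answer today.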